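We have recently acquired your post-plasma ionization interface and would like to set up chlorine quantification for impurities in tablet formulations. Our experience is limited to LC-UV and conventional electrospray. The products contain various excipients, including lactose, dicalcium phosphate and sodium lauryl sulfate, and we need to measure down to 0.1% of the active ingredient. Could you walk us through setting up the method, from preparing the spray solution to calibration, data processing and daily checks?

I would separate the impurities by LC and calibrate against one chlorinated standard, since the plasma converts chlorine to HCl largely regardless of the parent compound.

Unless the manufacturer specifies otherwise, start with about 1 mM lead nitrate spray solution in the recommended solvent, handling it as toxic. Lead's preference for chloride helps it tolerate your excipients, but use a low-chloride grade to keep blanks down. Monitor PbCl+ at m/z 243 and 245 and the lead nitrate reagent ion at 270.

Extract tablets at about 1 mg/mL active in aqueous methanol, centrifuge and filter. Use a reversed-phase method with formic acid, avoiding phosphate buffers and chlorinated solvents. Divert early-eluting salts and lactose, and locate and divert lauryl sulfate too, because phosphorus and sulfur form acids that consume reagent ions.

Your 0.1% target is then 1 µg/mL of impurity, or 0.1 µg/mL chlorine if it contains 10% chlorine. Run six standards covering 0.05 to 1%, aiming for signal-to-noise above 10 at the lowest. Integrate m/z 243 and convert using each impurity's chlorine fraction, reporting unknowns as chlorine equivalents. Gradients change response, so run isocratically or add a compensating gradient.

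Each day, check reagent intensity, a blank, the isotope ratio, six replicate injections (RSD below 10%) and a placebo spiked at 0.1% (80 to 120% recovery). Only ratio to the reagent ion once spikes show that it helps. Phosphate can lower that ion much more than the chlorine signal, probably because the resulting lead phosphate ion still ionizes HCl, so the ratio can read high. Keep UV inline for chlorine-free impurities.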